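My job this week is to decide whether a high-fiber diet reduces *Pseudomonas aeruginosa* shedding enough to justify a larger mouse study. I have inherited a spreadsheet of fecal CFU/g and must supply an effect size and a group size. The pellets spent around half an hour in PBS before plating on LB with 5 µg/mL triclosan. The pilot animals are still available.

First I will recount fresh pellets on Vogel–Bonner minimal agar without triclosan. Time in PBS can keep viable *P. aeruginosa* from growing on LB-triclosan, to a degree that depends on strain and apparently on plating density. Groups shedding different amounts could therefore be undercounted unequally, distorting both my effect size and my variance.

Evidence in feces is thin, so I will verify that my PBS-handled strain counts equally on minimal and plain LB agar, and that uninoculated feces give no background. Only the new counts will enter my power calculation.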